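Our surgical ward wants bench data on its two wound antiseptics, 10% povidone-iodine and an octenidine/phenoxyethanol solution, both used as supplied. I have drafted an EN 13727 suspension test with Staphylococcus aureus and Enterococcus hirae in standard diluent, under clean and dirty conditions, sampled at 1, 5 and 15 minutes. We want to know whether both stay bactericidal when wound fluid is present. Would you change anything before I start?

Your design is suitable as drafted. The standard loads become misleading with dilute hypochlorite or hypochlorous acid, whose small supply of chlorine is consumed to very different degrees by albumin, peptides and erythrocytes. Those rinses need peptone with low albumin to approximate acute exudate. You are testing octenidine/phenoxyethanol and 10% povidone-iodine, for which the choice among these loads is not expected to change the result detectably.

Prepare the clean stock with 3 g/L albumin and the dirty stock with 30 g/L albumin plus 3% erythrocytes. Hold one volume of bacterial suspension with one volume of stock for two minutes, then add eight volumes of antiseptic. At each of your sampling times, neutralize, dilute and plate. Subtract log10 of the surviving count from log10 of the starting count in the test mixture.

Include the usual controls showing that the neutralizer stops each product and is harmless to the bacteria. Report both conditions, and state that the findings concern suspended cells and do not establish activity against biofilms.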